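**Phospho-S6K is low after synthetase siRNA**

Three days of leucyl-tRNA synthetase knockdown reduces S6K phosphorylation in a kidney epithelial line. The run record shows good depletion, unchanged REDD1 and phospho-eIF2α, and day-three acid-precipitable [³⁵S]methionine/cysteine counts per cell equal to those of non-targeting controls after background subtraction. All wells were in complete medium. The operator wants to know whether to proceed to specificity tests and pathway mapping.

**Assessment:** Proceed with the usual validation. Prolonged synthetase depletion can cause a large translation defect that REDD1 and phospho-eIF2α miss, which matters when those blots are the only evidence of normal synthesis. Here, incorporation was measured for the same target, on the day of the phenotype, and it was intact. There is no global deficit for a multiday inhibitor treatment to match.

**Action:**

1. Repeat the knockdown with an independent siRNA.
2. Quantify phosphorylated and total S6K from unsaturated images, and report both with their ratio.
3. Express an siRNA-resistant version of the synthetase and check that phosphorylation recovers.
4. Examine another mTORC1 substrate, such as 4E-BP1, and then test the response to amino acid withdrawal and readdition.

**Interpretation:** Agreement between siRNAs and successful rescue tie the phenotype to the target. Cite the incorporation data when stating that a general fall in translation does not explain it. Further work must still distinguish a signaling function of the enzyme from selective loss of a pathway regulator.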